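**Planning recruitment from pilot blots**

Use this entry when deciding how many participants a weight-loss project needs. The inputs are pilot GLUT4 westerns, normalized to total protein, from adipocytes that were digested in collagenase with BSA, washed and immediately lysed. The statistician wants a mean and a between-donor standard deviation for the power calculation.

1. **Probe the pilot lysates for BSA first.** Albumin survives washing, lowers normalized signal and can mimic GLUT4, so it may distort both statistics.
2. **If it is present, repeat the pilot with no BSA in the digestion or washes.** Extra rinses are unreliable, and cells lysed immediately seem to manage without it.
3. **Prepare one specimen both ways and compare yields.** Support for equal recovery is still slim.
4. **Calculate recruitment from the albumin-free values.** Otherwise, variable carryover is counted as variation between people.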